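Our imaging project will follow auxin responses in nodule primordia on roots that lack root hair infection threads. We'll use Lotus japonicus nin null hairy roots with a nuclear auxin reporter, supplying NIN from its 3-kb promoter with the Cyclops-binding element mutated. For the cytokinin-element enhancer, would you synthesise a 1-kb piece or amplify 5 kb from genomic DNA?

One route puts your mutation into a control region that is already cut to near its minimum. With so little reserve, losing a single site can shut down more processes than it otherwise would, probably because the deleted surroundings would have helped to compensate.

In Lotus, the extra casualty is nodule formation. The 1-kb piece can rescue an otherwise intact construct, but with your mutation you would get no nodules to follow, and could wrongly infer that their development depends on the Cyclops site.

Amplify the 5 kb, spanning the 472-bp core plus some 2.4 kb before it and 2.2 kb after it. This version retains nodules while root hair threads are lost. Run an unmutated construct alongside, and score threads and nodules separately with fluorescent rhizobia before booking long microscope sessions.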